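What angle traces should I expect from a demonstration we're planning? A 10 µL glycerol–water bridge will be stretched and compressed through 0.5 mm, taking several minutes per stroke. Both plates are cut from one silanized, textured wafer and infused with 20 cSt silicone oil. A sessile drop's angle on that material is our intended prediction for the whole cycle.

Viscous drag is the usual concern, but at minutes per stroke it will be negligible.

I did look at where your oil could travel, since lubricant crossing a bridge can hinder the opposite contact line. That needs a receiving surface which it covers only partly. Plain silanized glass is one: its angle range roughly doubles and its plateaus vanish, probably because of an oil ridge, while the infused end does the sliding.

You have an infused texture at each end, however, and each retains a continuous film. Any oil that crosses simply joins the lubricant already there, with no bare solid to pin against.

Use your sessile value as planned. Expect nearly flat traces at both plates, steady to within a few degrees, with both contact radii shrinking as you stretch and growing as you compress.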